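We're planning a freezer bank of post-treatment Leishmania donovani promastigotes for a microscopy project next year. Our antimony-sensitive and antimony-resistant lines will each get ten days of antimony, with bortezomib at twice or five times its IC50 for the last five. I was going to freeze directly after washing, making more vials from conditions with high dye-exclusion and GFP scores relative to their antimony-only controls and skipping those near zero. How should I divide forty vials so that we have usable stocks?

Hold off on allocating them, because you could fill the box with cells that won't grow when you need them. The sensitive line can look nearly as good as its control and mostly fail to regrow within three weeks. The resistant line can read near zero at your doses and recover reliably. My money is on the different baselines explaining some of that, with one control dividing and the other stalled.

Take several independent cultures per line and dose, plus antimony-only controls, and record absolute viable counts. Wash everything at 1800 × g for 10 minutes, move it to drug-free medium at 26 °C and check weekly for motile cells. Work out the fraction regrown at day 21.

Give the negatives six to eight weeks. Waiting is worth a first try for the sensitive line, whose cells might be slow or might be past dividing. Log any that stay negative with the last day checked.

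Then share the forty vials among the conditions that regrew, freezing from growing cultures and labelling each with its recovery date.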